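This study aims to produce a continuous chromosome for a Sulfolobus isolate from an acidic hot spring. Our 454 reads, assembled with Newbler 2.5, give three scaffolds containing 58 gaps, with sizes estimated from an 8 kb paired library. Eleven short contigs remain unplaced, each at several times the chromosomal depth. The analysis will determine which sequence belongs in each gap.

We will compare the terminal kilobase of every flank with all contigs using BLASTN, retaining properly oriented local matches that lead into the gap (identity above 95%, E below 1e-10). End-to-end agreement will not be required, because a collapsed repeat can end in one locus's flanking sequence and therefore mismatch everywhere else. As no tip-length limit is established, we will inspect each alignment. Disagreeing repeat tips will be removed in favour of the unique flank, so that distant sequence is not imported. Overlaps will then be merged, since concatenation would duplicate them.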